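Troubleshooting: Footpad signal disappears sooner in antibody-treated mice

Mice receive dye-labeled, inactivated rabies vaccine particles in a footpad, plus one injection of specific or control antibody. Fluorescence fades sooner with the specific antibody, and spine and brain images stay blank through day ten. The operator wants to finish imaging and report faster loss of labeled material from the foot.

Early quiet scans can mislead when live virus keeps replicating after one antibody dose. Rebound may follow in two to three weeks, and deaths can come months later. Reports vary by lab, so check live-virus models with months of observation.

These particles are inactivated, so nothing can multiply as antibody levels fall. Finish as planned. Subtract background, normalize each footpad to its starting fluorescence, and compare the decay curves with each mouse as one replicate. Report the faster loss of label with a confidence interval.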